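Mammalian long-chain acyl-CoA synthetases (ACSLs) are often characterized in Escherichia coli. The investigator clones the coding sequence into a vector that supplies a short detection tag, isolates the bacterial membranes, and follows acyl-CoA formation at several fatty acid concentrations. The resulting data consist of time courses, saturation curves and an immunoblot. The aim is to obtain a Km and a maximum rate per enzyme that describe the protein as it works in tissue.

The most important decision is to leave the C-terminus native. Tagging that end seems sensible because it avoids the predicted N-terminal membrane anchor. For human ACSL6, however, a short C-terminal tag can leave about a tenth of the activity per enzyme obtained with an N-terminal tag. Added residues probably hinder the small C-terminal domain from closing to form the catalytic site. Rates can remain linear and saturable, so only another construct exposes the loss.

1. Encode the start codon, hexahistidine, a short linker and the entire protein, with a stop immediately after the last native residue. Retain the N-terminal segment, whose removal can change kinetics.
2. Prepare untagged and empty-vector controls, plus any C-terminal fusion whose data need interpreting. Express each separately, since the fusion can suppress active enzyme, probably through mixed dimers.
3. Quantify every construct with the same anti-ACSL antibody, summing the monomer and dimer bands near 70 and 140 kDa.
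4. Hold Triton X-100 near 0.1 mM, since 1 mM roughly halves ACSL6 activity. Titrate ATP within 1–20 mM, since a large excess inhibits.
5. Keep substrate conversion below 20%. Calculate specific activity as (sample rate − empty-vector rate) / ACSL amount, then fit Vmax and Km for each construct.
6. Compare tagged and untagged parameters before extrapolating to tissue. Use the untagged values if they disagree.

Treat existing values from C-terminal fusions, including published ones, as possible underestimates. Remeasure instead of multiplying by ten, because that rough figure rests on narrow evidence and does not separate Vmax from Km effects. Results are mixed among laboratories, the penalty may vary with the tag and the ACSL, and N-terminal tags are not proven harmless. Step 6 checks what holds for your enzyme.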